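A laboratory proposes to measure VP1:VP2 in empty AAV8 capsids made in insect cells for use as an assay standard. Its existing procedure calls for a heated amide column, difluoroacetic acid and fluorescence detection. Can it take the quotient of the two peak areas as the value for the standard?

Let the separated VP1 and VP2 areas be A and B. If overlap transfers an amount x, the ratio becomes (A − x)/(B + x), while the sum remains A + B. For mammalian-cell AAV2, this transfer repeatably cuts the ratio about in half at 60 °C, whereas 25 °C nearly eliminates the overlap. These AAV8 capsids may behave similarly.

The algebra supplies the check. Inject one sample three times at the existing temperature and three times at 25 °C. If cooling deepens the VP1/VP2 valley and moves the ratio while their combined share holds steady, adopt 25 °C.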